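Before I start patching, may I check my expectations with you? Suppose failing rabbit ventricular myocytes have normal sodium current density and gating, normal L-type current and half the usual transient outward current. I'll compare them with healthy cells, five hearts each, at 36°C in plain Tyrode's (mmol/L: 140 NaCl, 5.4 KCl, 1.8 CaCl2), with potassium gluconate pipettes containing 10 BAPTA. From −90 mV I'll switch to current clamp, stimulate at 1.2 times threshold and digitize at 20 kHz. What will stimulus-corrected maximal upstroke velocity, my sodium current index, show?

Once the stimulus contribution is removed, upstroke velocity equals net inward ionic current divided by capacitance. Larger failing cells therefore have no inherent disadvantage if sodium current density is normal.

The first question is whether halving transient outward current removes enough opposition to speed the upstroke. Maximal velocity occurs within roughly a millisecond of takeoff, when sodium current is a few hundred pA/pF. Transient outward current is barely activated at that time and voltage, contributing perhaps a few pA/pF at most. Halving it should change velocity by roughly one percent or less, although it may affect the peak and early repolarization.

A second concern is sodium channel availability. Starting both groups at −90 mV and scaling the stimulus to threshold should give similar inactivation before takeoff. A bias would require systematically different voltage drift or latency, which the stated changes give little reason to expect and which the traces would reveal.

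Maximal upstroke velocity should therefore be essentially the same in failing and healthy myocytes, roughly a few hundred V/s, correctly reflecting their equal sodium current. The reduced transient outward current should appear mainly as a shallower phase 1 notch, particularly at slow pacing rates.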